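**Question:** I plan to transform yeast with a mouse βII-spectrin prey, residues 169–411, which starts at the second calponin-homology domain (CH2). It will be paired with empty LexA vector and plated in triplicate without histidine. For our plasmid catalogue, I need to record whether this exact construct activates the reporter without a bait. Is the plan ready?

**Best answer:** Cutting at a domain edge can leave an inhibitory element aboard, making a fragment seem less capable than it is. Yours does include one. CH2's first helix weakens paralemmin-1 binding, probably by masking, which is why people testing that interaction should also start a prey at 185.

To mislead you, though, the helix would have to hide something you were asking about. Your question concerns the background from this very plasmid. Whatever the helix does is part of the answer, and a shorter prey would need its own catalogue entry.

Go ahead. Include your usual positive and negative strains, confirm growth on plates containing histidine, and record the result for 169–411.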